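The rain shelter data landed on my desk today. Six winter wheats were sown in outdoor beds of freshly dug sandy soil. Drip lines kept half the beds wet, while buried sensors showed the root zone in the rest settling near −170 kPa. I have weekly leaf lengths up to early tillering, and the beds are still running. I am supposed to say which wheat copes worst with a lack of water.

Beds harden on drying just as pots do, and digging is no guarantee against it. Loose sandy soil can approach 1 MPa at this dryness, and 0.75 MPa stunts even fully watered wheat. My ranking might therefore mostly reflect root impedance. I will probe wet and dry beds with a penetrometer. If resistance has climbed, I will grow all six in amply watered sand, weighted to about 0.75 MPa or left near 0.2 MPa, and compare stressed-to-control leaf length ratios with those outdoors. Agreement would indirectly implicate hardness. Meanwhile, I can only claim sensitivity to soil drying.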